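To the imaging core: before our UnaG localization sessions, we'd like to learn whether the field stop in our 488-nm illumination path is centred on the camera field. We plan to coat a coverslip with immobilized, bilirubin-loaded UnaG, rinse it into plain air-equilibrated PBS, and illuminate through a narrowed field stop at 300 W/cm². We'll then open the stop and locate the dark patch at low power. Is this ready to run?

You'll be exposing an oxidizable label to intense light with oxygen freely available, which shortens its bright state. UnaG goes dark about five times faster in air than with a scavenger. In live localization imaging, that costs photons and detections, so we add glucose oxidase and catalase together with bilirubin.

The rapid darkening will happen on your coverslip too, but you're asking only where it happens. Oxygen changes how soon the patch appears, and cannot move its centre. The protein is fixed in place, the rinse removes the free bilirubin that would restore fluorescence, and there are no cells to injure.

Go ahead in plain PBS. Illuminate until the patch is distinct, take the low-power image, and compare its centre with the centre of the field.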